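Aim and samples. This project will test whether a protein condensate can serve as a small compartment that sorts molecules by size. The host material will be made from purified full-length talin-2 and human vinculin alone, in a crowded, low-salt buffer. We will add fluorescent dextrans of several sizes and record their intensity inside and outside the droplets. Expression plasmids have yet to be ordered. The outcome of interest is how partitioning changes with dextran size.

Host construct. All partition measurements will use full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q. Nothing else in the mixture opens talin, so both vinculin head–tail contacts must be disrupted. Ordering the customary N773A/E775A mutant would leave one intact and give us essentially no compartments to measure. The talin-binding D1 fragment would also fail.

Qualification. We will premix the proteins and dilute them into pH 7.5 imidazole buffer containing 50 mM KCl and 0.25% methylcellulose, accounting for stock salt. Total droplet volume across a provisional equimolar range of 1 to 6 µM will determine the working concentration. Droplets must fuse and recover from bleaching, and adding A50I to the construct should abolish them. A failed batch will prompt a check of the vinculin construct before any increase in crowder.

Analysis. After one hour at room temperature, we will divide blank-subtracted dextran intensity inside droplets by that outside and plot the ratio against size. Independent mixtures will be the replicates. Because dextran can itself crowd proteins, we will use trace amounts and compare droplet volume with dextran-free samples.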